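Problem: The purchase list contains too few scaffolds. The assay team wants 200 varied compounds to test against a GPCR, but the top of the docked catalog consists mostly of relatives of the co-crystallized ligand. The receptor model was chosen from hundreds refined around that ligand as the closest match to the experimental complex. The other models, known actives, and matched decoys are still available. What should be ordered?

The model was chosen for pose agreement, which cannot reliably predict screening performance. Refinement favors its ligand's family, and a rejected flipped pose may have shaped a pocket that recovers others. Before ordering, cluster about 25 top-scoring complexes by interaction fingerprint, without pose filters. Benchmark each cluster's best scorer, including singletons, alongside the crystal. For each active family, divide the fraction recovered by the library fraction selected at 1%, 5%, and 10%. Improvement is not assured, so verify on held-out actives, then redock and buy from whichever structures cover the wanted families.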